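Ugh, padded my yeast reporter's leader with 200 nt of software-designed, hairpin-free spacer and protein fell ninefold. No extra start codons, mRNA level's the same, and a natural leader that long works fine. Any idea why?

My best bet is the spacer's sequence. Software often avoids hairpins by stripping out G and piling up other bases, which can enrich C-rich motifs that appear to repress initiation in yeast, notably UCC and ACCAC. They accumulate with length, so they can look like a cost of length itself. Compare its motif and base counts with your natural leader's, then consider these in order:

- If those motifs are enriched, rebuild at the same length without them, including at the junctions, using a natural, AU-rich mix. Avoid very long A runs, which can repress too. Counts alone don't prove the cause, so see whether the rebuild restores output.
- Near-cognate starts such as UUG, ACG, AUU and AUA may be diverting ribosomes. They pass an AUG filter but add up over 200 nt, so mutate those with A at position -3 first.
- The spacer may pair with the flanking leader or coding sequence. Refold it in context and change any strongly complementary stretch.

For the next round, test each half of the spacer in place of the corresponding half of the natural leader, alongside both full leaders. One bad half suggests a local element, while two intermediate results suggest composition or scattered motifs or starts. Keep the first 45 nt or so, roughly what the initiation complex covers, and the 15 nt before the AUG identical, since changing either end can itself cut output. If the results make no sense, check the transcript's start by 5′ RACE.

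If you just need the length, use the natural leader and move on.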